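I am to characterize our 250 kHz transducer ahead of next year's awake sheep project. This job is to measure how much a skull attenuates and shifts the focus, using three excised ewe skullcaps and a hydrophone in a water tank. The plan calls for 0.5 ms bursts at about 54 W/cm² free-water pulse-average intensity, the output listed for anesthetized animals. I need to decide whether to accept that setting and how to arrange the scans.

My first check is what this output would mean inside a head: 54 × 0.256 is about 14 W/cm². Most awake ewes show disturbance at that level, which is why live, conscious animals get brief tests and individually lowered doses. My beam will pass through water and excised bone. Nothing in the tank can react, so I have no behavioral reason to turn it down.

What I need is a sound acoustic measurement. I will degas the water and the skullcaps, confirm that the hydrophone is rated for the pressure, and map the focus with no bone present. Then I will mount each skullcap at the intended distance and angle and scan again at the same drive, choosing a time window that excludes tank echoes.

Intensity transmission is the square of the ratio of peak pressure with bone to peak pressure without it. I expect something around a quarter. I will also note the displacement of the peak and remount each specimen to check repeatability. I am booking the tank and using 54 W/cm² as planned.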